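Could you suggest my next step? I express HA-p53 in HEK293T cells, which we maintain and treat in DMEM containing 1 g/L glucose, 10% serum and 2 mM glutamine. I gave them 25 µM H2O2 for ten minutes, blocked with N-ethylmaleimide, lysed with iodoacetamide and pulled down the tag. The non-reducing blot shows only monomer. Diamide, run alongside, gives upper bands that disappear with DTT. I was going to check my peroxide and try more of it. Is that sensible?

Yes, go ahead. A blank peroxide lane can mislead when cells have been raised in 4.5 g/L glucose, where p53 complexes may be undetectable even though the cells respond to the oxidant. Yours are both grown and exposed at 1 g/L, so that explanation does not apply and your medium can stay as it is. The diamide lane also shows that your preparation preserves and detects disulfides.

1. Dilute H2O2 from a fresh stock immediately before use.
2. Test a range upward from your present dose, such as 25, 100, 200 and 500 µM. Keep cell density and medium volume constant, and harvest at about 5 and 15 minutes.
3. Carry untreated and diamide dishes through the same blocking and pull-down.
4. Probe the input lysates for phosphorylated CHK2 to confirm that the cells experienced the peroxide.
5. Run every eluate with and without DTT, counting only discrete upper bands that collapse to monomer.

If CHK2 responds and p53 remains monomeric, report that a bolus gave no detectable complexes under these conditions. You could then try sustained exposure using glucose oxidase.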